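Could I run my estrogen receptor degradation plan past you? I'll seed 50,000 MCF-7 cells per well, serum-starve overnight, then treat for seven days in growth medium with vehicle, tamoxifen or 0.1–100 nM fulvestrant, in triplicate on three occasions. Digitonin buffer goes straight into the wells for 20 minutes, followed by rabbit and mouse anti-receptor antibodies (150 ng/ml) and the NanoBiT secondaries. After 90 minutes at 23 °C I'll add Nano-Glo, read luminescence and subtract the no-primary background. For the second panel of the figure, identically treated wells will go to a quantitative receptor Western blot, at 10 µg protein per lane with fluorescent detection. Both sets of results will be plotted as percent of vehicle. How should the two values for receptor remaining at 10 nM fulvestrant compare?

Your two panels have different denominators. Lysing directly in the well measures receptor per well, whereas loading 10 µg per lane measures receptor per unit of protein. They should agree only if treated and vehicle wells end up with similar amounts of cellular material.

That matters because fulvestrant does more than remove the receptor: it also arrests MCF-7 growth, and 10 nM is an effective dose. Outright killing may contribute, but it isn't needed. Your growth medium lets vehicle cells resume dividing, and with a doubling time of roughly one and a half to two days, they could expand about tenfold in a week unless confluence stops them. Treated cells might manage only one or two doublings. A roughly two- to fivefold gap in cell mass is plausible, and the luminescence will count it as receptor loss. Subtracting the no-primary background won't correct that.

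Since the drug stays in the well, you might also wonder whether it inhibits the luciferase. At 10 nM, partly bound to serum proteins and facing micromolar substrate, it would have to be an exceptionally potent inhibitor, so I would discount that. Digitonin, serum and any phenol red can affect light output too, but they are common to all wells and should largely cancel in the ratio.

Expect the NanoBiT value for receptor remaining to be substantially lower than the Western value, overstating degradation. For illustration, if the Western shows 20% remaining and treated wells hold a third as much cellular material, luminescence will read about 7%. Normalize it to a cell-number measure, such as DNA in matched wells or a compatible fluorescent viability reading before lysis, and check that the dense vehicle wells are within the assay's linear range. Alternatively, measure degradation at 4 to 24 hours, before growth diverges much.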